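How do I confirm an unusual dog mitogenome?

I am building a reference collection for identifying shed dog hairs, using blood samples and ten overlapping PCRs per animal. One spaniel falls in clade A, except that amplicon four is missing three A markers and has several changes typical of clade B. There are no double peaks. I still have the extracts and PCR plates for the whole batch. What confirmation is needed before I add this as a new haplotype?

Most people would rerun amplicon four and celebrate if it looked the same. But imagine that your spaniel is actually clade B, and the other nine tubes came from another dog. You would get exactly that result and deposit a mostly wrong genome. A single stray tube is more common, but you cannot settle ownership by counting amplicons. With no recombination in mtDNA, a clade switch confined to one product puts both sides in question.

Leave the old plates in the freezer, as any swap is already in them. From the spaniel's extract, amplify four again and read all of it, including the overlaps. Alongside it, amplify at least one other region containing A-versus-B differences. With blood you can probably afford all nine.

Type each result separately. Should four become A while the rest stay A, substitute the complete new amplicon. Should the rest become B, start that genome over. If the clades still disagree, look into contamination or nuclear mitochondrial insertions.

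Afterwards, verify the markers and raw overlap traces. Also look for a nearly identical genome in your batch, because that dog may have received your spaniel's products.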